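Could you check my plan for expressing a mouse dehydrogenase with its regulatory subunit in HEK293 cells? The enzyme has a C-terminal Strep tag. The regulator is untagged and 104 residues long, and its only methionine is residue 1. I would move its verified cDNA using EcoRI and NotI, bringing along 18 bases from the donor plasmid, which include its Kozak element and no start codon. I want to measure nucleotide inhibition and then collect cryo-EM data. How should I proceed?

Your transfer is fine as planned. Carried-over bases are a concern when a subunit has an early internal methionine, because initiation may move there and give a shortened protein that still purifies with its tagged partner. Your regulator has no methionine after the first, so that alternative start does not exist. There is no reason to redesign the leader or build an internal-start control.

1. Confirm that neither enzyme cuts inside the cDNA. Digest donor and destination with EcoRI and NotI, gel-purify the fragments, ligate and transform.
2. Sequence a clone from the promoter through the downstream junction, and prepare transfection-grade DNA.
3. Cotransfect small cultures at a few plasmid ratios. Choose the ratio that gives the best recovery of both subunits, and express the enzyme alone as your baseline.
4. Scale up, lyse cold with protease inhibitors, and purify by Strep affinity followed by size exclusion. Check the peak on a gel suitable for small proteins, expecting the regulator near 11 kDa.
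5. Establish conditions in which the rate is linear with time and enzyme concentration. Measure specific activity for the complex and the enzyme alone, including a blank without enzyme.
6. Titrate the nucleotide over a wide range against both samples, holding substrate and free magnesium constant. Fit the midpoint and maximal inhibition, and repeat with an independent preparation.
7. Freeze grids of fresh complex with and without a saturating concentration of nucleotide. Screen for ice quality and particle orientations, then collect data.
8. Build only the residues that the density supports, and report the rest as unresolved.

If inhibition is weak, work through the ordinary causes, such as low regulator occupancy, degraded nucleotide or competition from substrate. You can start the digest with the plasmids you already have.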